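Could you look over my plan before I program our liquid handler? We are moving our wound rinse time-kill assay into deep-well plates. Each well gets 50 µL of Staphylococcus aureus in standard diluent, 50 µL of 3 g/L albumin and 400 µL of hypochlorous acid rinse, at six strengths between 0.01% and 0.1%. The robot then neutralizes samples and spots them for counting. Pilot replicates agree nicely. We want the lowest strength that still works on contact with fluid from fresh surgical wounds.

Change the inoculum medium first, or you risk choosing too weak a rinse. Exudate's protein fragments probably consume chlorine more readily than folded albumin, whatever the vessel. Adding heavy albumin and erythrocytes can overcorrect.

Fill the inoculum reservoir with bacteria in 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride, pH 7.2. Your existing volumes then give 2 g/L peptone and 0.3 g/L albumin. Pause two minutes before dispensing rinse, and neutralize at 1, 5 and 15 minutes. This approximates tenfold-diluted acute exudate on limited evidence, so include real exudate wells if possible.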